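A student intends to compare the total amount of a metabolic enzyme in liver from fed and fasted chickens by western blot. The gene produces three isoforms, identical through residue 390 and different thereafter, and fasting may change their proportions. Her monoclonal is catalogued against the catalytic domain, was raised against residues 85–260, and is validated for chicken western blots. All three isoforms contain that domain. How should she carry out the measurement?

Question 1. How do the bands on such a blot arise, and when can they leave out an isoform?

Proteins are separated by size, transferred to a membrane and revealed wherever the antibody finds its binding site. That site can lie anywhere in the immunogen, whatever the catalogue calls the antibody. When an immunogen extends into an alternatively spliced tail, a monoclonal can miss an isoform that contains the named domain, while still detecting others that share the relevant part of the tail. One antibody against fly Mmp1 does this. In that situation, one groups identical proteins, aligns each with the whole immunogen, and separately tests any partial matches on which the conclusion depends.

Question 2. Does her antibody need that separate testing?

It does not. Residues 85–260 lie wholly inside the 390 residues common to all three isoforms. Each protein therefore contains the entire immunogen, and there are no partial matches to resolve. She can expect all three to be recognized, even if fasting changes which one predominates. Making tagged constructs is unnecessary, and she can rely on the label.

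Question 3. What steps give her the comparison?

She should prepare extracts from several birds per condition in the same way and measure their protein concentrations. A dilution series will identify a loading amount within the linear range of detection. She then runs equal amounts, with fed and fasted samples on the same gel, transfers them, and records a total-protein stain. After probing with the monoclonal and a suitable secondary antibody, she images the blot without saturation.

For each lane, she subtracts background, adds together the isoform bands if they resolve, and divides by the total-protein signal. She should compare these normalized values between the groups, treating each bird as a replicate, and report them as total enzyme.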